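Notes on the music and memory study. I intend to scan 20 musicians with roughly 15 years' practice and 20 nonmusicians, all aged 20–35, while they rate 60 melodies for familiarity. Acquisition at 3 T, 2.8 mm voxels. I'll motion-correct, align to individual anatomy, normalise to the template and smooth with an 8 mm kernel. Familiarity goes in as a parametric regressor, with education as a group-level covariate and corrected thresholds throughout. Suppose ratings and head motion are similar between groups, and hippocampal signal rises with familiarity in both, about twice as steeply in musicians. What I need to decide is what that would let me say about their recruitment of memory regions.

I could say that hippocampal activity tracks melody familiarity more strongly in musicians, consistent with greater recruitment of this memory region, provided the direct group comparison of slopes survives correction.

Could musicians simply have more gray matter in each voxel? Signal scales roughly with the fraction of responsive tissue sampled, so doubling the slope would take something like twice that fraction. Plausible differences between healthy young adults are roughly a few percent to ten percent, far too small even with 8 mm smoothing. Ratings and motion are similar, and education is modelled. I'll report the steeper slope as a functional difference associated with musicianship.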